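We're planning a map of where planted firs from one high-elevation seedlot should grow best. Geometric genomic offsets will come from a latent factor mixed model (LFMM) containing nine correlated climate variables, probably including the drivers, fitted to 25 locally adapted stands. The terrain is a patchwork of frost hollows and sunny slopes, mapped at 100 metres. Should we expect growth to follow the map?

Best answer: You have little independent information for telling similar predictors apart. In that position, very different sets of coefficients fit about equally well, yet give different forecasts elsewhere.

Your 25 stands will select one such set, and its errors will probably paint false patches of high offset over good planting ground. I'd suspect a loose match to growth, possibly looser than simple climate distance gives. The support comes from simulated introductions, so forestry is an extrapolation.

Build the map from nine separate LFMMs, one per standardized variable, which can rank better even though shared effects get counted again. Stack their coefficients into B, with L SNP rows, and give each cell dᵀBᵀBd/L, where d is its climate difference from the seed source. Redraw it with each stand withheld, and with squared Euclidean distance, and mark cells that change rank substantially as uncertain.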